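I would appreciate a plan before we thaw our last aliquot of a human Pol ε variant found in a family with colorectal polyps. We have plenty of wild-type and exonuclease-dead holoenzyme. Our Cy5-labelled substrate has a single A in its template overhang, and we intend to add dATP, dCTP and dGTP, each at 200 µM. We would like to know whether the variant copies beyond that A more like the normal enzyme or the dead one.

Your design suits the question. I would have asked for a different substrate if you were withholding dGTP at a template C, where normal Pol ε readily inserts A and can match the exonuclease-dead enzyme. You are withholding dTTP at a template A, where proofreading should restrain read-through, so proceed as intended.

1. Rehearse the following steps with your two plentiful controls. Experience across labs is uneven, and little is known about different flanking sequences, so see that they separate on your oligonucleotide before spending the variant.
2. Titrate each preparation with all four dNTPs and select doses giving equal synthesis. Include the variant on the day you thaw it.
3. Assemble reactions with several hundred primer-templates per enzyme molecule. This makes a second attempt on a stalled strand unlikely.
4. Start them with your three nucleotides at the planned 200 µM. Cell-like concentrations may leave you with no measurable contrast.
5. Hold the tubes at 37 °C and quench portions at 60, 120, 180 and 240 seconds. Resolve them on a denaturing gel and scan below saturation.
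6. Express bypass as 100 × full-length / (full-length + stalled), without counting the original primer band.
7. Look for increasing product, a large reserve of primer and an unchanging percentage, then take the mean across times. If bypass increases with time, suspect rebinding and lower the dose or shorten the incubation.

Interpret the comparison at face value. A variant that reproducibly exceeds wild type and approaches the dead control behaves as though its proofreading is impaired. One that tracks wild type shows no defect in this assay. Report all three values together, because they rank the enzymes under artificial pressure and do not measure how often mutations arise in the family's cells.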